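A chemist purifying a metabolite from beetle droppings naturally assumes that the beetle made it. Yet one product of plant defence compounds spontaneously swaps an amino group for a hydroxyl during purification, suggesting an enzyme that may never have acted. Any sample still able to react can change between preparation and measurement.

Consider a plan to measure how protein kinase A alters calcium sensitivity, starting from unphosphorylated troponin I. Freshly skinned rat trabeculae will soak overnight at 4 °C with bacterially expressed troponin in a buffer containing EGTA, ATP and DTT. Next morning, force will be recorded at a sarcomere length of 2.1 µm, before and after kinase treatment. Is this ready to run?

The soak, like the purification, gives chemistry time to continue. Here the starting form is unphosphorylated troponin I, and the product is its phosphorylated counterpart. Expect about 0.9 mol phosphate per mol by morning, more than leftover native protein explains, probably because retained kinases use the ATP despite the cold. Calcium sensitivity will already be lowered, so the added kinase will look too weak.

The chemist can only limit conversion, but phosphate can be removed, provided that this is done last. After exchange, wash three times in ATP-free rigor buffer, then three times in the same buffer with 1 mM MnCl₂ and no EGTA. Add lambda phosphatase at 3,000 units/mL for one hour at room temperature. Wash in relaxing solution and record the baseline promptly.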